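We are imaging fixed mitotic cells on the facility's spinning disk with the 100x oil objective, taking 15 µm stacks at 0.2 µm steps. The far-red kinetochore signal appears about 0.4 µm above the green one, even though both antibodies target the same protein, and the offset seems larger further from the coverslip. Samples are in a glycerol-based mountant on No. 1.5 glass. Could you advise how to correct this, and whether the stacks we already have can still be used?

This is most likely axial chromatic aberration, with the depth dependence coming from the refractive index mismatch between the glycerol mountant and the oil. Your existing stacks are probably usable after correction.

To measure it, image 100 or 200 nm multicolour beads, such as TetraSpeck, in the same mountant with the same objective and settings. Beads on the coverslip give the fixed offset, but you also need measurements at depth. Your cells are ideal for that: stain one primary with a mixture of green and far-red secondaries, fit the 3D centre of each kinetochore in both channels, and plot the z difference against height above the coverslip. A flat line calls for a single shift, while a slope calls for a shift plus a linear z rescaling of the far-red channel. Check x and y too.

Apply that correction to the old stacks in Fiji or Chromagnon, or directly to the spot coordinates, and confirm on separate cells that the remaining offset is well under 0.1 µm. Since both antibodies label the same protein, the stacks can also supply their own calibration, unless the separation between those epitopes is what you are measuring. Counts and intensities should be fine, although deeper spots will be dimmer. Distances of tens of nanometres need the independent calibration and preferably kinetochores near the coverslip.

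For new samples, use a mountant close to 1.52, such as ProLong Glass, and let it cure for two to three days. Curing can flatten cells, so if 3D shape matters, keep your mountant and use a glycerol or silicone objective with its correction collar adjusted. Either should reduce the depth dependence, though a fixed offset will still need correcting.

Ask the facility to check for a programmed channel z offset or, on a dual-camera system, a camera focus mismatch. Acquire both colours at each plane so that drift cannot add to the shift.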